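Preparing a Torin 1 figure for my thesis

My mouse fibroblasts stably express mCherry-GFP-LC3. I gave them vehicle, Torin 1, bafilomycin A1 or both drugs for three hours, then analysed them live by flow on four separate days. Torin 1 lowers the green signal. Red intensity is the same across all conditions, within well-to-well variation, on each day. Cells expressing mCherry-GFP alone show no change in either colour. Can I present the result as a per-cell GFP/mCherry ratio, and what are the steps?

Best answer: Yes, the ratio suits these data. It becomes misleading when mCherry moves together with GFP, as happens when lysosomes degrade an appreciable share of the red protein or an inhibitor makes both signals accumulate. Division then removes part of the real response, and each channel needs its own score, corrected against cells lacking the LC3 fusion.

Your red intensity is unchanged under every treatment at the time you measured, so it is a valid reference. Dividing by it also reduces variation in reporter expression between cells.

1. Apply compensation from single-colour controls, and use nonfluorescent fibroblasts to establish background.
2. Gate out debris, doublets and dead cells. Keep cells with mCherry clearly above background and both signals on scale, using the same gates for all conditions within a run.
3. Create a derived parameter equal to GFP divided by mCherry for each cell.
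4. Take the median of this parameter in each well.
5. Divide that median by the average of the vehicle medians from the same plate. A value below one indicates that more reporter has reached acidic compartments.
6. Average technical replicates within each day. Plot the four daily values, and use days as the independent replicates in your statistics.
7. Compare Torin 1 with vehicle, and the combination with bafilomycin alone. Bafilomycin should largely abolish the decrease.
8. Support the conclusion with an LC3 immunoblot, with and without bafilomycin.

Include the red intensities in a supplementary panel so that your examiners can see that the reference held. Describe the ratio as a measure of lysosomal delivery, since it does not by itself demonstrate degradation.

How long mCherry stays constant is unsettled, and different groups get different answers. Recheck it against vehicle whenever you use another drug, clone or incubation time. For this three-hour experiment, go ahead with the ratio.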